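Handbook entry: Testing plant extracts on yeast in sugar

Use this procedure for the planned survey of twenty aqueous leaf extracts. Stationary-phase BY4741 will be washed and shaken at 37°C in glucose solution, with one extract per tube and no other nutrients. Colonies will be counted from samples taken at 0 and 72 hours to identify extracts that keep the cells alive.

1. Test every extract in both 10 mM glucose (1.8 g/L) and 2% (110 mM). The lower dose already kills fully, and 2% can hide about a thousandfold rescue.
2. Include extract-free tubes at each dose as baselines. They die to a similar extent, so they cannot warn you of missed protection.
3. Divide final by initial colony counts to get survival, S. Calculate log10(S_extract / S_control) within each dose, because protection can differ between them.
4. Compare the two values, with confidence intervals, before rejecting anything. Keep extracts that protect only at 10 mM.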